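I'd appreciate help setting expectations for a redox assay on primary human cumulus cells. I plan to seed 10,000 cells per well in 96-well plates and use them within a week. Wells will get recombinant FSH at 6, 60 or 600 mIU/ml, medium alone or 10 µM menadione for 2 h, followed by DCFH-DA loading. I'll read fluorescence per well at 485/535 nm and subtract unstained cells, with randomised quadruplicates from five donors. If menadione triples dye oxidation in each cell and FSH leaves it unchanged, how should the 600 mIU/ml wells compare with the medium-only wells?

Fluorescence per well reflects the number of cells present multiplied by the oxidised dye retained in each. Subtracting unstained cells removes autofluorescence, and menadione shows that the dye responds, but neither checks cell number. If the FSH wells gave a misleading result despite good controls, a treatment-dependent difference in the number of cells being read would be the natural place to look.

FSH can promote granulosa cell proliferation, so extra cells might masquerade as extra oxidation. However, even a 20% rise in signal would require one cell in five to complete an additional division during the two hours of treatment and the short loading period. Cell cycles take roughly a day or longer, and cultured human cumulus cells generally divide slowly. Even going from no growth to a 24-hour doubling time would add only about 6% in two hours, and a newly stimulated cell needs many hours to reach mitosis. The real contribution should be close to zero.

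The opposite error would be cell loss, since FSH can cause cAMP-driven rounding and the wells are then washed for dye loading. A noticeable fall would require selective detachment of roughly a tenth or more of the cells. Rounded cells in established cultures usually remain attached, and cumulus expansion takes considerably longer than this exposure, so substantial loss is unlikely with gentle washing.

The 600 mIU/ml wells should therefore read essentially the same as the medium-only wells, giving a background-subtracted ratio of about 1.0 within ordinary well-to-well scatter. The 6 and 60 mIU/ml wells should do likewise. Menadione should give about three times the control signal, or slightly less if cell-independent dye oxidation adds a common background. Under the stated assumptions, the per-well reading is a fair reflection of dye oxidation per cell.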